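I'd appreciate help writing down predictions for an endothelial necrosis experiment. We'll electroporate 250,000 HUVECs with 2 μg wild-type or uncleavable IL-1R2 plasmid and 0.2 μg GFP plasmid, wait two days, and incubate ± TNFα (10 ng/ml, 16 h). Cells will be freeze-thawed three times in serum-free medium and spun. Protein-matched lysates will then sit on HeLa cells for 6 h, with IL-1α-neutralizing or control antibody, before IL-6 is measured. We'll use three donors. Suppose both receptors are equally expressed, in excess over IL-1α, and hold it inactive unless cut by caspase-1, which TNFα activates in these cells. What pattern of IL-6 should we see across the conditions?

Freeze-thawing releases IL-1α together with its receptor, so the HeLa cells report how much IL-1α is free. Without TNFα, both receptors remain intact and keep it inactive. With TNFα, caspase-1 cuts the wild-type receptor and frees IL-1α, while the uncleavable receptor holds on. TNFα may also increase the amount of IL-1α, but with receptor in excess, as you suppose, the mutant will bind that too.

Could leftover TNFα stimulate the HeLa cells directly and obscure this? Most leaves with the culture medium before lysis. Any remainder is shared by both receptor groups and is unaffected by the IL-1α antibody, so it could raise the background slightly but could not create an antibody-sensitive difference between them.

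Comparing conditions within each donor, I would predict these IL-6 levels:

| Receptor | TNFα | Control antibody | Anti-IL-1α |
|---|---|---|---|
| Wild type | No | Low | Low |
| Uncleavable | No | Low | Low |
| Wild type | Yes | High | Low |
| Uncleavable | Yes | Low | Low |

You should see one clear peak, from TNFα-treated wild-type lysate with control antibody. Either neutralizing IL-1α or making the receptor uncleavable should bring IL-6 back near baseline, with little further reduction from combining the two.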